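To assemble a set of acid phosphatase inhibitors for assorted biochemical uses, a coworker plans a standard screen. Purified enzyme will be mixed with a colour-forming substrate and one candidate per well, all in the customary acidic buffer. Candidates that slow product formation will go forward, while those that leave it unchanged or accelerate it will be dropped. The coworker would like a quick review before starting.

The rule for dropping candidates is premature. Acceleration in acid can conceal an inhibitor: cAMP boosts the bacterial phosphatase Hel at pH 5.6 and suppresses it at pH 8. How widely this extends is unsettled, so other enzymes cannot be presumed exempt.

Run the panel at both pH values, giving the alkaline reactions more time if required. Within each condition, subtract the no-enzyme background and compare linear rates against a ligand-free reaction. Retain every candidate that repeatedly slows either assay, and validate it at the pH and in the buffer of its eventual use.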